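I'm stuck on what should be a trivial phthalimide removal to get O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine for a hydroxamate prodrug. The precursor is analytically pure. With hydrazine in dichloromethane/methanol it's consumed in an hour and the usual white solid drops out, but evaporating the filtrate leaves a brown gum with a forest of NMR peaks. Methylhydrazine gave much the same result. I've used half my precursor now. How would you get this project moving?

I'd stop trying to make this alkoxyamine, because it's unstable, and put the nitroimidazolylmethyl group on by alkylating your hydroxamic acid. The white precipitate suggests cleavage works, and the same mess with two reagents fits the product decomposing.

Boc-protect any nucleophilic nitrogens first. To make the hydroxamic acid, activate your acid with 1.5 equivalents of CDI in dry THF for an hour, then stir overnight with 2 equivalents of hydroxylamine hydrochloride.

For the alkylation, use the chloromethyl nitroimidazole, which you may already have from making the precursor. Start on 0.05 mmol. Deprotonate with 1.0 to 1.1 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes, add one equivalent of chloride, then let it reach room temperature and stir for 18 hours. This can give the O-alkyl product in good yield, though each scaffold needs a pilot. Potassium carbonate (1.1 equivalents, from 0 °C to room temperature) is a milder base to try. Watch for dialkylation, confirm O-attachment by 2D NMR, and remove the Boc groups with TFA and triisopropylsilane in dichloromethane. Handle the chloride as a potent alkylator. Sodium hydride in DMF can run away, so keep batches small and never heat them.

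If direct alkylation is unselective, alkylate N-Boc-hydroxylamine with the same chloride instead. N-acylate that intermediate and remove the Boc last with TFA, so that the free alkoxyamine never exists. Removing the Boc first with HCl in dioxane is riskier, as the salt may not keep either. If you try it, add DIPEA only once the activated acid is present.

I'd save your remaining precursor, since cold handling and prompt use may not help. As a last resort, cleave 10 to 20 mg with 1.05 equivalents of methylhydrazine (excess will form hydrazide later) in cold deuterated chloroform, following it by NMR with an internal standard. If it stays clean, filter cold straight into your acid, preactivated with HATU and DIPEA. If it turns messy, no workup will rescue it.

Keep acetone out of the glassware whenever you handle the alkoxyamine, but do quench one reaction aliquot into it deliberately. The oxime, 40 mass units higher, is a handy LC-MS check that your product formed.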